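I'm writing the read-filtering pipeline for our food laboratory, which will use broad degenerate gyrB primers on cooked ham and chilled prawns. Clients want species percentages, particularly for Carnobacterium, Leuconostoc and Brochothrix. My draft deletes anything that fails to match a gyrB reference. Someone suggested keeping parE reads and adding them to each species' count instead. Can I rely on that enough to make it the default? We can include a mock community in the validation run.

Assign against both gyrB and parE before deleting anything. These primers amplify both in Firmicutes, and your draft could strip most reads from those three genera while leaving Proteobacteria untouched.

For each species, calculate (gyrB + parE) / all reads of both genes in the sample, without halving. This gives usable profiles, though I couldn't promise they will beat gyrB alone, and Brochothrix and Leuconostoc can still come out far too low. Run your mock both ways, flag species that remain severalfold off as unreliable, and make summing the default unless it fits worse.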